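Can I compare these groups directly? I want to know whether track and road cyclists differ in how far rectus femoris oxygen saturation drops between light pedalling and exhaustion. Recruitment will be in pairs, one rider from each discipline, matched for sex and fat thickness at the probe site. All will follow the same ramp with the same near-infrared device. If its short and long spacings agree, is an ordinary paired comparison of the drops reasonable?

Yes. Trouble arises when groups differ in the fat over this muscle, because thicker fat goes with smaller measured drops even in lean cyclists, and agreement between spacings does not rule that out.

Your riders, though, will be matched for probe-site thickness and sex, and will follow one protocol. A difference in thickness therefore cannot explain a gap between your groups.

Calculate each rider's drop, take the track-minus-road difference within each pair, and report the mean difference with its confidence interval. Run the paired comparison as you planned.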